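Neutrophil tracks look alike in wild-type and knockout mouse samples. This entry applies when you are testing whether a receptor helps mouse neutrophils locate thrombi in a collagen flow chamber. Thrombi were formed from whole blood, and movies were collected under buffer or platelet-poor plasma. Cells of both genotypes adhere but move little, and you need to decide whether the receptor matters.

Repeat the recording with whole blood flowing throughout. In human samples, washout or stopped flow slows normal neutrophils and removes their upstream orientation, probably because thrombi stop receiving platelets. Calcium and magnesium do not prevent this, and plasma cannot be assumed to replace blood. Similar tracks under these conditions do not rule out the receptor.

1. Coat with 0.2 mg/mL fibrillar collagen, and label fresh hirudinated blood directly.
2. Start at a shear rate γ of 100 s⁻¹, using Q = γwh²/6 for width w and height h. A 0.5 × 0.1 mm channel conserves mouse blood, needing 5 µL/min, or 150 µL plus dead volume per run.
3. Grow thrombi for ten minutes and image for another twenty without interruption, segmenting them at successive times.
4. Exclude rollers, then score crawling direction and thrombus proximity against matched random tracks.

The washout evidence is sparse, and these conditions may need adjusting for mice. Establish that wild-type cells crawl upstream, and run a washed channel alongside to gauge the effect, before drawing conclusions about the knockout.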